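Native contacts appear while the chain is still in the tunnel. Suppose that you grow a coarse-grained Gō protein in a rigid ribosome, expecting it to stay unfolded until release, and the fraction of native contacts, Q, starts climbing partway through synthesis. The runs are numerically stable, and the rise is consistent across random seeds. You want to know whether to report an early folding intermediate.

The usual first move is to add trajectories and inspect snapshots. Neither settles the matter, because every run shares the same growth rate, and growing too quickly in a tunnel inflates Q reproducibly. A tenfold speedup from a converged rate can be enough.

Look at the time allowed per residue. For a small Cα model that refolds in about 300 ns, use 100 ns, and expect excess contacts near 10 ns. Those figures apply to Brownian dynamics of CI2 in a purely repulsive ribosome, and the threshold may move with the protein, friction, tunnel or insertion method.

For a different setup, multiply the real time per residue by the ratio of simulated to experimental refolding time to get a starting interval. Compare mean Q at each length between about 50 production runs and about five with ten times the interval. Keep slowing down until the profiles match within sampling uncertainty. Throughout, keep the model calibrated to the experimental folding free energy, since overstabilized chains can lodge partly folded in the tunnel.

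Treat any contacts that vanish on slowing as an artifact, and report only the structure that remains.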